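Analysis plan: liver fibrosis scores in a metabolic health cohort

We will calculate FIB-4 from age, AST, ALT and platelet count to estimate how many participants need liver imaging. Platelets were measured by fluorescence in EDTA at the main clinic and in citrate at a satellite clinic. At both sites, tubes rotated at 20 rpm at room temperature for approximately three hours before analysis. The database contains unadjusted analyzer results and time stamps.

Platelet counts must be reviewed before scoring. Continuous rotation clumps platelets in citrate, roughly doubling the three-hour loss to about 30%, whereas EDTA counts remain nearly constant. A conventional 10–20% adjustment would leave satellite participants looking less healthy than they are.

For citrate tubes with confirmed three-hour rotation, we will multiply by 1.1 for dilution and divide by 0.70. A raw count of 125 × 10⁹/L thus becomes approximately 196, which is within the normal range. EDTA values will stand as recorded.

FIB-4 equals age × AST / (platelets × √ALT), so an overlooked 30% loss inflates it by a factor of about 1.4. We will present imaging needs with and without the loss adjustment, and vary the assumed loss to show its influence. Individual referrals will require a fresh count, because losses differ greatly between people.

The adjustment rests on limited evidence, so we will check it locally by following paired rotated and unagitated tubes from baseline. Moving the satellite clinic to magnesium sulfate would help only if tubes stood still, as it suffers comparable losses on a rotator.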